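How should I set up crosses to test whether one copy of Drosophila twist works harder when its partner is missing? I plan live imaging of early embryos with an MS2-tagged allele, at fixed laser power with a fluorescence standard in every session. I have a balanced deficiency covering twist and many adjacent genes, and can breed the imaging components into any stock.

Best answer: Most people would worry about illumination drift, but your standard covers that.

I would think about the breadth of that deletion. A change chosen for one effect brings others whenever the affected material has several jobs. An RNA helicase mutated to stop ATP hydrolysis, for instance, can also lose hold of its protein partner, possibly through a change in shape.

Your chosen effect is one fewer twist copy, and the possible extra is an altered egg. For the zygotic gene snail, deficiency mothers can inflate expression enough to turn partial compensation into apparently full compensation. You could similarly mistake maternal influence for feedback, although your deficiency might shift twist either way or not at all.

Use one maternal stock carrying the tagged allele and fluorescent coat protein, and mate it to deficiency males and to normal males. Estimate compensation from the tagged allele's output in those one-copy and two-copy offspring. Alongside, run the reciprocal cross, with deficiency mothers supplying the same coat protein and fathers supplying the tag. If the directions disagree, report both and trust the comparison with matched mothers.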